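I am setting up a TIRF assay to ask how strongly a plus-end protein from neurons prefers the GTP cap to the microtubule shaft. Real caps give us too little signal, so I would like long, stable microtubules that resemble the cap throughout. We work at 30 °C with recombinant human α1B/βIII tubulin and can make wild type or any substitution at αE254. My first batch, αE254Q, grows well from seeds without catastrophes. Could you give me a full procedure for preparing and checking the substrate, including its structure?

Purify αE254N as well, and build the substrate mostly from that. Pure Q is stable, but it grows roughly one and a half times too fast, nucleates about three times too fast, curves and probably shows half the cap's expansion. Pure N is slow and binds EB3 in segments. Combining them seems to interrupt small defects that a uniform lattice amplifies.

1. Start at 20% Q, using 2 µM Q, 8 µM N and 1 mM GTP.
2. Holding total tubulin constant, grow from seeds with about 40 nM fluorescent EB3 at 5, 10, 15, 20, 25 and 30% Q. Include each pure mutant and α1B/βIII wild type. Expect curved, discontinuous growth above 30%.
3. Fit plus-end speed to v(f) = v0 + A[1 − exp(−f/f0)], where f is the Q fraction. Select the fraction that gives wild-type speed and straight, evenly decorated microtubules.
4. At that ratio, vary the tubulin concentration C and fit v = (8 nm/13)(kon·C − koff), with v in nm per second. Look for kon near the wild-type value of about 4 per µM per second.
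5. Test what you have not tuned. Follow turbidity at several concentrations, plot the inverse time to 10% of maximum against concentration, and compare the slope with wild type. Also look for wild-type persistence length and mostly 13 protofilaments in glycerol-free buffer.
6. Pellet the microtubules and determine their Q content by mass spectrometry against known mixtures.
7. Reconstruct undecorated, 13-protofilament microtubules without symmetry. The dimer rise should exceed that of GDP microtubules by about 2%, with almost unchanged twist. Bound EB3 would alter both values.

Now measure your protein on this substrate and on GDP microtubules. Report the preference as that for a mimic. EB3 binds the mixture about three times more tightly than it binds native ends, so your protein's affinity could differ too. Repeat the titration if you change buffer or isotype.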